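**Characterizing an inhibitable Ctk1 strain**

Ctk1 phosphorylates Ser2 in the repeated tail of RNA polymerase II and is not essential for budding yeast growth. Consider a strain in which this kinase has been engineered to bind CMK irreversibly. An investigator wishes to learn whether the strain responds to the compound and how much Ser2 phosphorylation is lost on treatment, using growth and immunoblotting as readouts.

Irreversible binding does not guarantee lasting inhibition. In liquid medium, phosphorylation declines within 15 minutes of dosing and is partly or wholly regained within about one cell cycle, or 60–90 minutes. A long incubation therefore underestimates the kinase's contribution. The mechanism of recovery remains unknown.

Phosphorylation is accordingly measured 15 minutes after a single addition of 20 µM CMK. Some signal may remain even then. Redosing every 20–30 minutes is an option for longer experiments, but its ability to suppress phosphorylation has yet to be demonstrated, so it requires immunoblot verification and an identically treated parent.

Sensitivity is scored on solid medium. Threefold dilutions of strain and parent are spotted on YPD with 10 µM CMK and on a DMSO control. Because Ctk1 is dispensable, a responsive strain forms smaller colonies, most visibly at 16°C.

Published outcomes vary by laboratory, so each strain should be blotted beside its parent at 0, 15, 60 and 90 minutes at the intended density. Where the drop reverses, use the 15-minute sample for quantification.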